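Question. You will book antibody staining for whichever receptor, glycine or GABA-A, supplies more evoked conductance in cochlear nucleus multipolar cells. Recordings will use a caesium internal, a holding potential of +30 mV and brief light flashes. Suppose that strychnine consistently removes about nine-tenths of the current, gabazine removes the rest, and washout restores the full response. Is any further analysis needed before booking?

Model answer. Rundown could imitate block, but full recovery excludes it.

Two candidates are being ranked under one condition, which can penalise whichever it suits less. Some fungal enzymes, for instance, vanish from a screen when every well contains glutathione, probably because it competes with the test substrate.

Here the equivalent is holding near one component's reversal. GABA-A and glycine currents can reverse 10–15 mV apart, and up to about 30 mV below calculated chloride equilibrium. Reports conflict, so anyone needing exact shares should check each cell's current-voltage curves and compare slopes.

At +30 mV, however, both driving forces are large. Reversals of −50 and −65 mV would give 80 and 95 mV, distorting the ratio by about a fifth. The gap may well exist, but it cannot overturn a ninefold difference. Rank the receptors by their currents and book the glycine receptor staining.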